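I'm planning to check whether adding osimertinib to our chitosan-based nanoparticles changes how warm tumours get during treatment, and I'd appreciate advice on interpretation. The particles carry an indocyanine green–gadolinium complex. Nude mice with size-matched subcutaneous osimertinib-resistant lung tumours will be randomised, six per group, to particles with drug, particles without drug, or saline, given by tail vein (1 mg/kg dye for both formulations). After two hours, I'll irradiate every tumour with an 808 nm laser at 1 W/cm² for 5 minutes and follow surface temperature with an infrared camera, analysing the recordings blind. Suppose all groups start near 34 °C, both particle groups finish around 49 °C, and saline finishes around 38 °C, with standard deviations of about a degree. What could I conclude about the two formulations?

Let's put the temperature rises on the board: about 15 °C for each particle group and 4 °C for saline. We should first ask whether the laser is simply heating tissue, since blood and other constituents absorb a little at 808 nm. To explain our result, that background would need to be nearly four times what we measured under identical irradiation. The saline group has already sized it for us, leaving about 11 °C attributable to the particles.

Next, could we be missing a difference because both groups hit a ceiling? Heat loss and dye bleaching can flatten the curves, and strong absorption can make heating less sensitive to dye content. But a plateau set by heat loss still depends on absorbed power, and 1 mg/kg is a modest dose, so a hard ceiling is unlikely. We can compare the early slopes in the recordings for reassurance. The camera sees only the surface, but with size-matched subcutaneous tumours, that is a fair basis for comparison.

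How large a difference could we overlook? With six mice per group and a standard deviation of 1 °C, the standard error of the difference is about 0.6 °C, giving a 95% confidence interval of roughly ±1.3 °C.

We can conclude that both formulations produce substantial, similar heating, about 11 °C above saline, and that adding osimertinib does not appreciably change tumour surface temperature at this dose and timing. Differences of around a degree remain possible, and whether the drug improves tumour control needs its own endpoint.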